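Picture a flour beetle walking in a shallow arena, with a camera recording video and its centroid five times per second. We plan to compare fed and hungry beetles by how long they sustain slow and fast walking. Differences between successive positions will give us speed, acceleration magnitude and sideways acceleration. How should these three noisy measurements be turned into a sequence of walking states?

Let a hidden state with mean μ generate each frame's asinh-transformed features x. Give all states one covariance C, and define q = (x−μ)ᵀC⁻¹(x−μ). With switching probability Δt/τ, each switch costs about ln(τ/Δt) in log probability.

If scatter has a constant size, Gaussian emissions are natural. One frame then favors state B over A by (q_A−q_B)/2. This is unbounded, so a sufficiently extreme frame can outweigh any fixed penalty.

Now let the scatter vary between frames. Averaging over a gamma-distributed precision gives Student's t. With three degrees of freedom, three features and constants absorbed into C, its density is proportional to |C|^(−1/2)(1+q)^(−3). The evidence becomes 3 ln[(1+q_A)/(1+q_B)], which is bounded.

Gaussian fits can fragment into seconds-long states, as in C. elegans tracks, but this algebra establishes neither the cause there nor what beetles will do. Therefore fit both, with identical features, pooled C and τ = 86,400 s initially, and inspect the video at switches. Real brief behaviors call for adjusting τ or adding states. Otherwise, if both fragment, check tracking, then try binning or raising τ. Retain Gaussians if neither fragments, and choose t if only Gaussians do.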